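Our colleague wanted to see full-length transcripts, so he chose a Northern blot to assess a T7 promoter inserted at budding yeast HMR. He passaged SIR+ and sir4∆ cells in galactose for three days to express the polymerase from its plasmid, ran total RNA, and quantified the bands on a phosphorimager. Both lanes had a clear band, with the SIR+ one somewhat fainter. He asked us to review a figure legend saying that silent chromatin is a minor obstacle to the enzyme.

Growing cells to steady state in inducer is the customary way to avoid differences in induction kinetics, but here it also gives the polymerase generations in which to overcome silencing. An initial barrier of a hundredfold or better can dwindle to a factor of two or three. That change happens in the cells, so a blot inherits it just as qPCR would. His figure describes long-term escape, and the legend's claim requires new cultures.

He should revive both strains on galactose-free plates and start three overnights of each at 30°C in selective 2% raffinose medium, since glucose would slow the response. After diluting to OD600 0.15 and regrowing to 0.7, he should take a zero sample and add one-ninth volume of warm 20% galactose. Further samples follow at 30 minutes and at 1, 2, 4 and 8 hours, with warm galactose medium added to keep the density around 0.7–0.8. Each is promptly pelleted, snap-frozen in separate portions for RNA and protein, and kept at −80°C.

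He should continue loading total RNA, because poly(A) selection could lose much of the product. For each time, he should normalize the reporter band to a control transcript and divide the sir4∆ value by the SIR+ value. Two hours is the likely choice for the figure, as long as his pilot shows a strong mutant band and a nearly empty SIR+ lane.

An empty lane needs calibration, so he should run serial dilutions of sir4∆ RNA alongside it. If the faintest visible dilution is one part in N, he can claim roughly N-fold repression or more, or turn to RT-qPCR for a value. He should also immunoblot the polymerase across both series and include RNA from polymerase-free cells to identify background transcripts. The revised legend must give the induction time and leave open whether the enzyme fails to bind or is inhibited afterward.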